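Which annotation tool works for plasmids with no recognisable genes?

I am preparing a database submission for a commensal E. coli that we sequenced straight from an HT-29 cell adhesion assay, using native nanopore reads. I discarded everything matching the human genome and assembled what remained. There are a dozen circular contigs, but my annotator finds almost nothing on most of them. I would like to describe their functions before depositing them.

Those circles may be human repeats that escaped alignment, so rebuild before annotating. Dam-positive E. coli marks its DNA with 6-methyladenine at sites you can score without a reference, and humans lack Dam. Call that modification from your raw signal. Reassemble using unmapped reads methylated at half or more of their confidently called Dam sites, with a minimum of three called sites. This rule is only a starting point, so check that it rejects nearly all human reads. Annotate circles that are methylated and don't match human repeats, and search the excluded reads for small plasmids.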